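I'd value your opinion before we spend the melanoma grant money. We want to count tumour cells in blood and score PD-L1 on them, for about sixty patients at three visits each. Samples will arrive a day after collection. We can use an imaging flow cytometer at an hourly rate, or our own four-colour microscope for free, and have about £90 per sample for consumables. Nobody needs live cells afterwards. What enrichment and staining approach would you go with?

I'd use CD45 depletion, slides and your own microscope. Melanoma cells generally lack EpCAM and keratin and vary in size, so depletion is the safest enrichment. Imaging flow would add hourly charges across 180 samples.

1. Collect 10 mL into preservative tubes, such as CellSave or Streck, and process at a consistent 24 hours.
2. Lyse the red cells, deplete with CD45 magnetic beads, and settle everything onto adhesive slides.
3. Fix in 2% formaldehyde for 15 minutes, permeabilise with 0.1% saponin, and block Fc receptors.
4. Stain with DAPI, pooled MCSP, Melan-A and gp100 in green, CD45 plus CD66b in orange, and PD-L1 in far red, where background is lowest.
5. Count nucleated, melanoma-positive, leukocyte-negative cells, then score PD-L1 at fixed exposure.

That should roughly fit £90, but get bead quotes first.

Pilot with two melanoma lines spiked into blood and held overnight, since preservatives can impair depletion and staining. Use cells with and without interferon gamma as PD-L1 controls, and about ten healthy donors to establish background. Expect many patients to have few or no cells, so report PD-L1 as positive cells out of total cells.

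If depletion is poor, try 8 µm filters, accepting some loss of small cells. Imaging flow becomes worthwhile if your microscope lacks automated scanning, as manual reading could take hours per sample.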